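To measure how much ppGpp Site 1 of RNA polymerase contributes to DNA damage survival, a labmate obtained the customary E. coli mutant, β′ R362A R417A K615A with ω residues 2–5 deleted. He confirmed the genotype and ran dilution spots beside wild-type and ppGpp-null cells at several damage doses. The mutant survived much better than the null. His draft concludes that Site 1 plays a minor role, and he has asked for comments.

The conclusion requires a fully inactive site, which this genotype does not guarantee. Designed from low-resolution structures, it mainly removes phosphate contacts and preserves the hydrogen bonds to guanine. It can make a dominant route look minor. Residual binding is a plausible but unconfirmed reason, so he should include this allele in the binding assay below.

1. Sort the ppGpp contacts in the best elongation complex structure into base, sugar and phosphate groups, and note which each allele spares.

2. Build β′ K615A I619A D622A Q623A with ω intact. This is the change that matters most. I619 packs against guanine, D622 and Q623 recognize its pairing edge, and K615 contacts the backbone.

3. Verify loss of binding. Titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. Expect a wild-type Kd near 17 µM and too little pocket-mutant binding to fit. Precipitation above 12.5 µM makes affinities approximate.

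4. Repeat the survival series. The pocket mutant should approach ppGpp-null sensitivity, although spots will give no precise fold difference.

5. Combine the pocket mutation with the null background at doses that leave survivors. Sensitivity should not increase. This control matters because the mutant enzyme itself elongates slightly faster and pauses less.

6. Confirm that ppGpp no longer enhances pausing in single-round transcription.

7. Check that growth without amino acids and starvation-induced rRNA repression persist. A Site 2 mutant, β′ N680A K681A, should have impaired starvation responses but survive damage normally.

8. Measure lesion removal within 40 minutes of ultraviolet exposure, since mutants largely catch up by one hour.

These expectations cover ultraviolet light, nitrofurazone, 4-nitroquinoline 1-oxide and phleomycin. Other agents, including mitomycin C, need testing. Null cells remain slightly more sensitive at low ultraviolet doses, so additional targets may exist.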